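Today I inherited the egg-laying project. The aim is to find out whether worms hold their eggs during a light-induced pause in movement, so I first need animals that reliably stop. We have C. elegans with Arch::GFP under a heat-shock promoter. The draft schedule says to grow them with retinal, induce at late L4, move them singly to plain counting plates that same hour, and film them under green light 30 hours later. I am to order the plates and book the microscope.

The essential change is to leave the worms on retinal after the heat shock. I will keep them on bacteria with 500 µM retinal, dark and at 20°C, and single them out at 24 hours.

Why won't growing them on it suffice? Arch takes around 12 hours to reach full activity, and unbound retinal seems to last only around 6 hours once feeding stops. Under the draft, I would be filming fluorescent worms full of unloaded protein. They would keep moving and laying, and I might decide that silencing has no effect on eggs.

The plain counting plates can stay. Arch that has bound retinal keeps working for a day or longer, which covers filming at 30 hours. An earlier transfer, say at 10 hours, would need its own pilot. If a batch misses its feeding, I can give it 3 hours on retinal the next day.

The depletion estimate is indirect, and egg laying is a different readout. I will include always-fed and never-fed worms and verify stopping before I count any eggs.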